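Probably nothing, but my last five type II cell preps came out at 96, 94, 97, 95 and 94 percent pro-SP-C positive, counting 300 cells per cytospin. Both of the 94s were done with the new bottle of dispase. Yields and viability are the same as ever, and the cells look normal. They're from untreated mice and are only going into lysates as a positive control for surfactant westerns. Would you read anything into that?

No, those are five consistently good preps. When you count 300 cells at a true purity of 95 percent, sampling alone gives a standard error of about 1.3 percentage points, so you would expect most counts to land between roughly 92.5 and 97.5 percent. All five of yours do, and the difference between 94 and 95 percent is just three cells on a slide.

It is easy to notice that both 94s came from the new dispase, but the two lowest of five results would fall on a particular pair of preps about one time in ten by chance. A weak bottle would also tend to show itself through poorly digested lungs and lower yields, and your yield, viability and morphology are unchanged.

Even a real drop of a point or two would make no difference to a positive control for surfactant westerns. The lysate would still be overwhelmingly type II cell protein, and a blot could not resolve so small a change.

Keep using the new bottle and make the lysates as planned, with no need to recount or compare enzymes. If you would like the control to look the same from blot to blot, pool the lysates and freeze single-use aliquots at -80°C.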